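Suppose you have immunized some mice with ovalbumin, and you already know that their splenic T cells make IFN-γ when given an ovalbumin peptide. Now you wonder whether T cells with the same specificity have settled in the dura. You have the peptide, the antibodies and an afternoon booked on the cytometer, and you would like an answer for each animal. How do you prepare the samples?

Your instinct is to make a suspension, as you did for spleen. With dura, that reportedly means much poorer survival during stimulation, and you have very few responders to lose. So perfuse the mouse and put the undigested dura into medium with about 1 µg/mL peptide plus brefeldin A. Give it four hours at 37°C, and then digest and stain. Include no-peptide wells and unprimed mice. The survival claim comes from one group's experience, so rehearse it both ways and count the live T cells you recover.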